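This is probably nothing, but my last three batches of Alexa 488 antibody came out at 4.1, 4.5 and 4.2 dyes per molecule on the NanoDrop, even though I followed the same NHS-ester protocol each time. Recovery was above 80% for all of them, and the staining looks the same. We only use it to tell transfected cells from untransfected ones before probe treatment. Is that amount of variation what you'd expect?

Yes, that's normal, and quite good reproducibility for NHS-ester labelling. Your batches average about 4.3 dyes per antibody, and all fall within roughly 5% of that. Small differences in pH, ester hydrolysis and NanoDrop readings easily account for the spread.

Four or so dyes is a good level for Alexa 488 on an IgG, your recovery is healthy, and the difference won't affect telling transfected from untransfected cells. Keep the protocol as it is and use the batches interchangeably at your usual dilution.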